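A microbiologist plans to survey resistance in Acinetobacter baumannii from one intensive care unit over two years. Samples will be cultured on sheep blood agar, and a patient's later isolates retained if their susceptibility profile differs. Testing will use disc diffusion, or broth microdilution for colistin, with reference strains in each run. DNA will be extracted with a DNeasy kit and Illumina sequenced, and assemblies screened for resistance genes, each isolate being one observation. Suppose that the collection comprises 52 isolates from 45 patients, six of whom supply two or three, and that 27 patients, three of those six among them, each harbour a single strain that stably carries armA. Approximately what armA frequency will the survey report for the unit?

The survey will report an armA frequency of about 60%, specifically 30 or 31 of the 52 isolates (58% or 60%), taking the other 18 patients' isolates to be negative.

There are seven more isolates than patients. Since six patients supply the repeats, five must contribute two isolates each and one must contribute three. The 27 patients with an armA-carrying strain provide 27 first isolates, and the three of them who are sampled repeatedly add either three or four more, depending on whether the patient with three isolates is among them. Those later isolates will also be positive, because each patient has a single strain that keeps the gene even when its susceptibility to other drugs changes. The total is therefore 30/52, or 57.7%, or else 31/52, or 59.6%.

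Treating each isolate as an observation does mean that essentially the same genome can be counted more than once. For that to distort the frequency appreciably, repeats would have to form a substantial part of the collection and be concentrated among either carriers or non-carriers. Here they make up only seven of 52 isolates, and they are divided almost evenly between the two groups. Counting each patient once gives 27/45, or exactly 60%, so the isolate-based figure differs by no more than about two percentage points. That is small beside the sampling uncertainty for a collection of this size, for which a rough 95% interval is 14 percentage points either way.

The gene itself should be readily identified in Illumina assemblies of ordinary quality. The microbiologist can report that approximately three in five of the unit's A. baumannii isolates carry armA, and the same proportion describes the patients who supplied them.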